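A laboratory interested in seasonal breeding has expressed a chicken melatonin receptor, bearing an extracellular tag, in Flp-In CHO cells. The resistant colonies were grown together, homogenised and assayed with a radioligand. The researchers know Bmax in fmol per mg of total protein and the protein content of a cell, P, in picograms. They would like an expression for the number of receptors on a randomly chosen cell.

Begin by leaving the distribution's shape open until you have stained individual cells against parental controls. Selection demands only resistance, so some receptors give both blank and very bright cells despite a common locus.

Homogenising adds all these cells together. One femtomole is 6.02 × 10⁸ molecules and one picogram is 10⁻⁹ mg, so binding yields the mean M = 0.602 × Bmax × P, with no information about spread.

Let a fraction f carry nothing, and let the remainder have mean m and coefficient of variation (CV) c. Then M = (1 − f)m, giving m = M/(1 − f). The mean square is (1 − f)m²(1 + c²). Dividing by M² and subtracting one gives an overall CV² of (c² + f)/(1 − f).

If expressers look lognormal, matching moments gives σ² = ln(1 + c²) and μ = ln(m) − σ²/2. Draw zero with probability f, and otherwise draw from that lognormal.

Every choice of f and c fits the binding equally well. Lacking staining, try f = 0, 0.25 and 0.5 with c from 0.35 to 1.5 as hypothetical cases at fixed M. If your conclusions differ, you must measure.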